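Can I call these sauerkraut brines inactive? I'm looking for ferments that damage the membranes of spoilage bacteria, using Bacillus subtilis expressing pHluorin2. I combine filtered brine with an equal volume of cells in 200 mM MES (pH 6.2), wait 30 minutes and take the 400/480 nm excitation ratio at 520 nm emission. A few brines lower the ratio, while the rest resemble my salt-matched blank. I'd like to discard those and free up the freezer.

Keep them for now. Brine carries plenty of lactic acid, and samples like that can weaken the fluorescence and wipe out both excitation peaks, even in your buffer. You still get two numbers to divide, but neither a normal nor a low answer then tells you about membranes.

Repeat the whole set after raising each brine to pH 6.2 with NaOH, and read at 400, 440 and 480 nm. The middle reading must be lower than the average of the outer two. Wherever it isn't, you have no result, so check that well's pH and try again. Get a full spectrum for anything faint or marginal.

Scale the ratios that pass so your blank is 100% intact and a fully permeabilized control is 0%. You'll need to verify that control for Bacillus. Follow up anything at or below 50% using fresh brine at pH 6.2.

This artifact is known from a Listeria sensor with a nisin producer's supernatant, and it may differ in your system. Scan cells in untreated and neutralized brine side by side to find out.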